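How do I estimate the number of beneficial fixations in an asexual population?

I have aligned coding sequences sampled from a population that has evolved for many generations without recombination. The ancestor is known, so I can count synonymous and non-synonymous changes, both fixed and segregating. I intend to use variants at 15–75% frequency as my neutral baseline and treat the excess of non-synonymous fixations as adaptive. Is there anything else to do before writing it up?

**Best answer:** A quick calculation with that baseline could label harmful fixations as beneficial. Where weakly deleterious mutations are plentiful, strong sweeps haul them all the way to fixation. Your baseline must represent those non-adaptive fixations too, and their signal lies mostly in the variants above 75% that you plan to remove.

The McDonald–Kreitman estimate is a = kA − kS × PA/(PS + 1). Here k is divergence, P is polymorphism inside your window, and A and S denote non-synonymous and synonymous. A ratio that is 0.05 too small adds five spurious adaptive changes per hundred synonymous fixations.

Widening the window isn't always right, so find out which process dominates:

1. Let pA(i) and pS(i) be the numbers of derived variants seen in i sequences.
2. Split these into low (<15%), medium (15–75%) and high (>75%, excluding fixed) groups.
3. Within each, take R = ΣpA/(ΣpS + 1). Let WA and WS be the means of i × pA(i) and i × pS(i), without skipping zero counts.
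4. Form D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants still segregating).
5. Bootstrap by sequence. D1 gets a percentile interval, while D2 and D3 get bias-corrected accelerated intervals.

**Hitchhiking** is likely when D1 is convincingly positive and sweeps occur, so confirm that your original window gives a positive estimate. Then count everything unfixed at 15% or more. Expect D1 well over 0.5 when hitchhiking is prevalent, but that isn't a calibrated cutoff. A large D3 alongside it makes the gain less certain.

**Clonal interference** gives D1 close to zero, negative D2 and positive D3. Stay with your window, which excludes beneficial variants stalled at high frequency.

**Background selection** gives strongly negative D2 and zero or negative D3, with any D1. Either window may severely underestimate. Consider asymptotic extrapolation, which handles deleterious but not beneficial polymorphisms.

Publish both windows with their counts. Support comes only from fully linked, constant-size simulations, so don't derive correction factors from these rules.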